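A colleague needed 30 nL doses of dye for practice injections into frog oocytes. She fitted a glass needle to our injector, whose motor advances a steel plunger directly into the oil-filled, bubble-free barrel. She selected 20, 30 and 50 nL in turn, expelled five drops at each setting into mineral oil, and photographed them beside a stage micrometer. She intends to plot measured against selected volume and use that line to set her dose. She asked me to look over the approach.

Her approach is sound, and she should carry on with it.

Small doses need different handling when each shot is made by briefly powering an air pump. The motor has to spin up and compress the air in the tubing before the meniscus gives way, so a weak drive fires erratically on short pulses. With that equipment, I would look for the smallest dose at maximum pressure and about 10 ms or less.

Her plunger, however, pushes on nearly incompressible liquid with no air in between. There is no air space to charge, and the dose is set by the plunger's area multiplied by its travel. She has no reason to sweep pressure and pulse length.

She should convert each diameter with V = πd³/6, calculate the mean and standard deviation at each setting, and fit her line as planned. She can then choose the setting that corresponds to 30 nL and confirm it with a few fresh drops. If their mean and scatter meet her tolerance, she is ready to inject.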